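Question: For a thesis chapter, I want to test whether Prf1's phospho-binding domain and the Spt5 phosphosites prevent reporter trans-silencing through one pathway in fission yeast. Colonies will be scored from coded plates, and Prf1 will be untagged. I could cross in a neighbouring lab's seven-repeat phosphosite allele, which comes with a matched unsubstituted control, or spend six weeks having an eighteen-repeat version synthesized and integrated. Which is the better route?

Best answer: People will warn you about biased colony scoring, but coding the plates takes care of that.

The real difference between your options is that one relies on a simplified stand-in for the native gene. A matched control tells you whether the simplification matters on its own. It can't tell you whether it changes how two other defects combine, and that is exactly what a pathway test measures.

For this pair it does change the answer. The seven-repeat control shows no silencing, and removing the phosphosites gives a few percent of silenced colonies at either length, so the borrowed allele would seem trustworthy. Add the Prf1 mutation, though, and expect around three quarters silenced with seven repeats, against no clear rise with eighteen. Your chapter would argue for separate pathways when the native protein supports a shared one. Why length has this effect is unresolved.

Spend the six weeks. The short array is a third mutation that converts epistasis into strong synergy, so the assignment has to come from eighteen repeats, all substituted, at the endogenous locus. Borrow the short strains as a comparison, and test each of the four arrays with normal and mutant Prf1. At each length, call the single-mutant frequencies a and b. With negligible background, independence predicts a + b − ab and epistasis about max(a, b). These lie close together at low frequencies, so give the uncertainty across biological replicates when you interpret the eighteen-repeat double.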